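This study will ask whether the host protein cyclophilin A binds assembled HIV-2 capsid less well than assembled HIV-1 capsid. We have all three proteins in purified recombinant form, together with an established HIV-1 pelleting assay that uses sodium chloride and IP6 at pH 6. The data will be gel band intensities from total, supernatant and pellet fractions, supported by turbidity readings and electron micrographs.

Binding will be interpreted only after assembly is confirmed. HIV-2 capsid protein can fail to assemble in NaCl, even at 3 M with IP6, so our existing assay could make missing lattice look like weak binding.

1. We will assemble both capsid proteins at 200 µM in 1 M potassium glutamate, 1 mM IP6 and 50 mM HEPES for one hour at 37 °C. Turbidity should appear within minutes.
2. We will use pH 7.0 to obtain HIV-2 cones and tubes. Retaining pH 6 would risk comparing HIV-2 spheres with HIV-1 cones.
3. Because published experience is inconsistent, a pilot will check glutamate against chloride.
4. We will classify at least 50 particles per preparation across several grid positions, since glutamate also changes HIV-1 morphology.
5. After incubation with cyclophilin A, samples will be pelleted at 16,000 × g for ten minutes and washed in complete assembly buffer.
6. Binding will equal pelleted cyclophilin A, after subtracting capsid-free background, divided by pelleted capsid protein.

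Preparations without ordered particles will be recorded as assembly failures and assigned no binding value.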